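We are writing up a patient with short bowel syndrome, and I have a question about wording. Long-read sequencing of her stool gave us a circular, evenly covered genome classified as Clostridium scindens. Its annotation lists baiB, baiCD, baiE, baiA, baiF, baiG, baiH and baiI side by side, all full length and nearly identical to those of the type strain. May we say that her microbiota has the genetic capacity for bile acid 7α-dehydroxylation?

Report the capacity as present, and cite the intact operon as your evidence. False calls in short bowel stool arise when scattered reads match baiA, baiB, baiCD, baiF and baiH, probably from related genes in bacteria without the pathway. Your genes sit together, with baiE among them, in the genome of a known producer, so that ambiguity does not arise. The ordinary reading of the annotation is correct, and no further marker screening is needed. Keep the phrase "genetic capacity," since showing how much she actually produces would take bile acid measurements.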